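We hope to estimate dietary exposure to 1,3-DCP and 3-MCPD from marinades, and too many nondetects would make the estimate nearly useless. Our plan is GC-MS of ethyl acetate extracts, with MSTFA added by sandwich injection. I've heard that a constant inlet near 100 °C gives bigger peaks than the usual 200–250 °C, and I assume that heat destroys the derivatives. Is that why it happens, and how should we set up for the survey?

Start from area ∝ amount injected × fraction silylated × fraction reaching the detector. The product of those fractions is higher near 100 °C than at 200–250 °C, but area alone cannot separate them. MSTFA probably leaves a hot liner before reacting fully, although breakdown or vapor overload remain possible.

Maximizing that product reduces nondetects whichever explanation holds. Labeled-standard ratios cancel it, so use raw areas. Since results differ between labs, compare triplicates at 100, 150 and 250 °C on your instrument, then run the survey at the temperature giving your weaker analyte the strongest repeatable signal.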